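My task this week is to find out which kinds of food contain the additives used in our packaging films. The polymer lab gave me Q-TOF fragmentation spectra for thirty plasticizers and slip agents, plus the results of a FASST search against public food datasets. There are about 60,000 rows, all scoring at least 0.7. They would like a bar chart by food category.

I should rescore all 60,000 hits against their raw spectra before drawing any bars. FASST judged simplified versions, so conflicting peaks may have gone unseen, and browsing mirror plots would leave nearly all the bad rows in place. I will retrieve each scan by its identifier, pair peaks one-to-one within 0.02 Da, and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) on equally scaled intensities, keeping every unpaired peak in the denominator. Only rows above 0.7 with three or more shared ions go into the chart. I could lose most of them, so I will track the loss for each additive.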